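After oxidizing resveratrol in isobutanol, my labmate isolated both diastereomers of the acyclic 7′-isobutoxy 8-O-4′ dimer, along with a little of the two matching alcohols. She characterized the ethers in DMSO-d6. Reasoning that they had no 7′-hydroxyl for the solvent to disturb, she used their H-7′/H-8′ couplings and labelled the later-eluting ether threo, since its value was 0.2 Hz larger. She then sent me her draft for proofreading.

The solvent is what stands out. In DMSO, these dimers give practically equal couplings even without that hydroxyl, so 0.2 Hz establishes nothing, and ROE cannot help. I suggested pinpointing C-7′ and C-8′ with HSQC and HMBC, then comparing the ethers under matched conditions. Threo should be the one with both carbons deshielded by around 0.5–1 ppm. Her spare alcohols offer a cross-check, although it is unproven for ethers. In acetone-d6, the alcohol with the higher carbon shifts should couple at about 7.0 Hz, against 5.8 Hz for erythro.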